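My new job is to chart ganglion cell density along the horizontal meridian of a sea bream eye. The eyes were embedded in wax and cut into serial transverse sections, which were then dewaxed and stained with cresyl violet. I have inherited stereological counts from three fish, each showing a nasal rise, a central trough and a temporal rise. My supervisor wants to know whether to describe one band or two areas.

I will align the three density profiles by retinal position and check that the trough exceeds the sampling error. In a whole-mount, I would worry that thick vitreous had covered the meridian and kept out the dye, splitting a streak artificially. These retinas were stained after sectioning, however, so the dye reached the cells directly at the cut face. Vitreous could not have shielded them. I can use the counts as they stand, plot them with their uncertainty, and describe two areas if the trough holds in each fish.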